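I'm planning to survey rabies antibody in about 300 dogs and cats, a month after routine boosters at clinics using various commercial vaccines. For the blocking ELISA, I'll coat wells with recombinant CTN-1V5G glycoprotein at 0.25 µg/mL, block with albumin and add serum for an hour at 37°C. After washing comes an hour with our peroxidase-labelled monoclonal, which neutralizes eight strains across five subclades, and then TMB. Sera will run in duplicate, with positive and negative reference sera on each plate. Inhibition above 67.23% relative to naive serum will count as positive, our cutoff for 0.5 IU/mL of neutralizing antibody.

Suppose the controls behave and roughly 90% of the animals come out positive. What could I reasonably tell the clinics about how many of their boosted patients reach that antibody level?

A blocking ELISA scores any serum antibody that keeps the monoclonal off the glycoprotein, whether it binds the same site or just sits close enough to obstruct it. So could animals given other vaccine strains be missed? Their vaccines would have to differ substantially around that site. Your monoclonal neutralizes eight strains across five subclades, which points to a conserved epitope, and rabies vaccine strains have closely related, strongly cross-reactive glycoproteins. These animals also have polyclonal responses near their post-booster peak, generally well above 0.5 IU/mL. An occasional borderline animal might be misclassified, but I wouldn't expect vaccine strain to move the overall figure appreciably.

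You can tell the clinics that about nine in ten of the boosted dogs and cats surveyed reached the equivalent of 0.5 IU/mL at one month, as estimated by blocking ELISA. That is about 270 of 300, with a 95% confidence interval of roughly 86–93%.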